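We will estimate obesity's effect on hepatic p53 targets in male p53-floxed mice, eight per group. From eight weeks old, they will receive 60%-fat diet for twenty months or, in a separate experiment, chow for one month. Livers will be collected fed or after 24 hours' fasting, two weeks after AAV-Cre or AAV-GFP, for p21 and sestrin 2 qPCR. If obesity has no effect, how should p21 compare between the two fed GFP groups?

My first instinct is that two fed groups with intact p53 and the same control vector should match if obesity does nothing. But I need to work out their ages. The high-fat mice start at eight weeks and continue for twenty months, so they are about 22 months old at collection. The chow mice are about three months old. I am comparing old mice with young adults.

Does that matter for this particular gene? Hepatic p21 tends to rise with age, as DNA damage, inflammation and senescent cells accumulate, and its baseline in young, fed liver is low. A modest population of strongly expressing cells can therefore move the whole-liver average considerably. An age effect would need to be only about 1.5- to twofold to pass for a meaningful effect of obesity, and across nineteen months I would roughly expect that much or more. Sampling fed animals removes the fasting stimulus and GFP leaves p53 intact, but neither removes age.

The groups also come from separate experiments, so collection time and processing could differ. Since p21 has a strong daily rhythm in liver, that could shift the result in either direction. Matching the time of day and assaying the samples together would largely handle this, but the age gap would remain.

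So even if obesity has no effect, I expect p21 to be higher in the fed high-fat GFP group, perhaps twofold to severalfold as a rough estimate, with more scatter among the old mice. This design cannot separate that difference from an effect of diet, and the fasting and Cre comparisons across diets share the problem. I would keep littermates on control diet for the same twenty months and inject and collect them alongside the obese mice. Alternatively, I would run both diets concurrently for three or four months, which is enough to produce obesity.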